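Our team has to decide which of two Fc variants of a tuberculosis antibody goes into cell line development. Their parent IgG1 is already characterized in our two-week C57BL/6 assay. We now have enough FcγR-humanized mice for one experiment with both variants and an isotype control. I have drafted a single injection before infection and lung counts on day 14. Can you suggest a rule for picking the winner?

Your decision will be more dependable if you first move the harvest to about day 21. Humanized mice can carry less M. tuberculosis than ordinary C57BL/6 mice at two weeks and only draw level near four. If the controls are low, both variants may be pressed against the detection limit, and you could discard the better one over an apparent tie.

Give every arm 50 μg intraperitoneally on day −1 and repeat it on day 10 to cover the longer interval. Mouse antibodies against human IgG are not expected to climb until weeks four to five, though paired baseline and terminal sera will let you check.

Size the arms for the difference between variants, using 16 × (SD/difference)² in log10 CFU and an SD from the humanized line.

Advance a variant if it beats both the control and its competitor, with confidence intervals excluding zero. Day 21 has not been proven optimal, so first verify that control counts left room for those reductions. If they did not, call the ranking unresolved.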